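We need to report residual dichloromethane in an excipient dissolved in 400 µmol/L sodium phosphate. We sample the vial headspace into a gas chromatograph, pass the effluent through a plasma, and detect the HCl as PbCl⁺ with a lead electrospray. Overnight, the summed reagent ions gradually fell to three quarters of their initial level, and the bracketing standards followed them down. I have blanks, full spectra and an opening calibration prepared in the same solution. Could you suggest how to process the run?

The detail that matters is your headspace sampling. Sodium phosphate is not volatile, so it stays in the vial and never reaches the plasma.

Had you introduced the liquid directly, phosphoric acid would have converted some reagent ions to PbH₂PO₄⁺. That ion probably retains much of their ability to ionize HCl, so their disappearance would exaggerate the chlorine loss about threefold. Here the buffer cannot cause that exchange. Your standards track the reagent ions, indicating a general decline in sensitivity for which ordinary normalization is appropriate.

1. Add up PbOH⁺, PbNO₂⁺ and PbNO₃⁺, with their hydrates, at the dichloromethane retention time in each run.

2. Express that total as a fraction of its value during calibration.

3. Divide the PbCl⁺ area by this fraction, which will be about 0.75 for your last vials. Process the blanks identically and subtract them.

4. Read concentrations from the opening calibration.

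If the corrected bracketing standards meet your normal acceptance limits, report the results. You do not need a separate phosphorus correction.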